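How much does a clip restrict an artery? In pregnant rats, the customary aortic clip nearly stops flow on placement. Days later, tissue flow deficits look much milder, probably because the circulation compensates. The general point is that a delayed reading includes everything the system has done since.

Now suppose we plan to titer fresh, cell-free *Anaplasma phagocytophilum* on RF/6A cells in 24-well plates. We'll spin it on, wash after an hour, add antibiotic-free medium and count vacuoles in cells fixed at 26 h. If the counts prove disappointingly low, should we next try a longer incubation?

Notice that we too are asking a late observation to report an early event, so anything that undoes that event will make it look small. Inoculation is our clip, and the vacuoles first established are our initial drop in flow. What obscures them is release, which in these cells begins at about 18 h. Primary vacuoles empty and secondary ones form, leaving counts about fourfold low at 26 h. We might discard a good preparation, and waiting longer only mixes more rounds together.

With the rat, you measure immediately. Vacuoles need time to become countable, so we let them grow and then stop them leaving. Repeat with fresh inoculum, add chloramphenicol to 105 µM at 16 h, and keep it there until you fix at 24–26 h. Check that each twofold dilution halves the count.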